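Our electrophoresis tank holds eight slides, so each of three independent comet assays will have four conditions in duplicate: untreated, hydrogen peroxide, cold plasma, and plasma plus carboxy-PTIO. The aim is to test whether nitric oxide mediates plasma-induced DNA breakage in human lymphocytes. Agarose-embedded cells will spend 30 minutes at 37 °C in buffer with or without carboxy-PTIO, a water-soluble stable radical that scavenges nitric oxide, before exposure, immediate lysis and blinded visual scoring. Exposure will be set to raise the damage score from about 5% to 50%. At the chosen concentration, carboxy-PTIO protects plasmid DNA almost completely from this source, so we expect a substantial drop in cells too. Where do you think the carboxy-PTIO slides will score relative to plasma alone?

Going from 5% to 50% leaves room to see movement either way, and immediate lysis limits repair, so the assay should show protection if it occurs. The question is whether the plasmid result carries over.

With plasmid, the scavenger shares a solution with the DNA and has little competition, so it can intercept many short-lived radicals besides nitric oxide. In a lymphocyte, the DNA sits behind membranes. Hydroxyl radicals made outside travel only nanometres, so nuclear damage must come largely from longer-lived species, such as peroxide, or from secondary chemistry. Charged carboxy-PTIO could catch nitric oxide outside the cell, but it won't remove peroxide. And catching nitric oxide produces nitrogen dioxide, itself an oxidant.

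Then there's the preincubation. If you use around 100 µM, even a millilitre holds 100 nmol, whereas tens of thousands of lymphocytes contain well under a nanomole of glutathione. Carboxy-PTIO reacts with cellular reductants, so even limited entry over 30 minutes at 37 °C could weaken their defences or start causing breaks, although findings differ, with some cells and assays showing no harm or even protection. A plasmid has no such metabolism to disturb, so its protection says nothing about this.

That leaves a doubtful route to protection and two plausible routes to extra damage. Your four conditions can't separate them, because an unchanged score could mean either that nitric oxide is irrelevant or that the scavenger's own damage has masked a benefit. The tank is full, but plasma alone will already show that the assay detects breaks, which makes the peroxide slides expendable.

My expectation is that the carboxy-PTIO slides will score about as high as plasma alone, and quite possibly higher. I'd replace the peroxide pair with carboxy-PTIO alone, identically incubated, in all three assays.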